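To measure unconscious motor learning, researchers rotate a cursor's motion and occasionally tell people to stop compensating deliberately. Some aiming probably survives the instruction, so unconscious learning can seem to improve on a second exposure when it hasn't.

Cell biologists similarly mutate the cleavage site of the secreted protein GDF15 to study its uncut precursor. Caco-2 cells release mature-sized protein anyway, possibly by cutting nearby, and its effects can be credited to the precursor. Both methods assume a complete shutdown.

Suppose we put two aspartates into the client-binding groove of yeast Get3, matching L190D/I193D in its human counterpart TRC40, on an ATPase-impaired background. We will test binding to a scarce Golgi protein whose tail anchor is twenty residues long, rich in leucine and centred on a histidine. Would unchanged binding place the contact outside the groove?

This inference also rests on an unverified shutdown, which makes any surviving activity look like a separate process. The mutated groove corresponds to the instruction and the damaged cleavage site, and its remaining grip could be misread as a second binding surface.

In human TRC40, the aspartates alter client preference: ordinary clients are lost, but golgins with a central anchor histidine persist, possibly through charge attraction. For yeast this is only a suspicion, but it leaves the contact unlocated. Put lysines at the same two positions and compare recovery, normalised to bait, with the intact groove. Loss would point to charge-sensitive groove binding. Only persistence with both charges would favour another mode.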